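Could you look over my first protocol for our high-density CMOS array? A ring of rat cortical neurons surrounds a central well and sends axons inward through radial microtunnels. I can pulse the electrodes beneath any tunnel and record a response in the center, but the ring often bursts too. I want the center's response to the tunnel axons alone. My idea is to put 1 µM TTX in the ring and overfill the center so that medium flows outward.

Put CPP and CNQX in the ring instead, starting at 50 µM each. TTX blocks the sodium channels your pulses must recruit, so seepage into the tunnels could erase most of the response. Outward flow is no guarantee once axons crowd the tunnels. Blocking NMDA and AMPA/kainate receptors stops backward-traveling spikes from igniting the ring while leaving axons excitable.

First record spontaneous and evoked activity, and repeat after a sham medium exchange. Then dose the ring, keeping the central fluid surface about 2 mm higher. Measure height, since equal volumes fill a ring and a disk differently. Discard 20 minutes after each exchange, deliver identical pulses, and count spikes per electrode 10–300 ms after each one in both compartments.

The ring should stop responding while the center carries on. Inspect the ring for intrinsic or directly evoked spikes, which survive this treatment. If the center fades, check whether the antagonists have reached it. Experience with this approach is limited to one device design, so confirm both outcomes in your radial layout.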